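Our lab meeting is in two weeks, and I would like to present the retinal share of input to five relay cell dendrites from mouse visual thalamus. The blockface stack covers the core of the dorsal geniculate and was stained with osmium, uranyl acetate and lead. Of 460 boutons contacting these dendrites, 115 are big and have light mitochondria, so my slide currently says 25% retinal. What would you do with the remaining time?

Search every bouton with light or ambiguous mitochondria, including small ones, for incoming synapses, and then trace its parent. An incoming synapse or a parent dendrite with release sites marks an interneuron's F2 terminal. These can match retinal boutons in size and pallor, so your 115 may include some.

Count the remaining candidates on consistently pale axons as R and undecidable ones as U. Present R/460 to (R+U)/460 as putatively retinal. Reports of this overlap are mixed, so also grade known interneuron terminals blind to see how often yours look pale.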